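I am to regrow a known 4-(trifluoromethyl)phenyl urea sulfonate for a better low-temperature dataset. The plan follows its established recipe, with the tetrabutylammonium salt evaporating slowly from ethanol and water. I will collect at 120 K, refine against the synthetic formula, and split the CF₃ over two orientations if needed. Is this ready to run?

The compound will spend a long time dissolved, and anything that reacts during such a wait ends up represented by its product. That requires a reaction that actually proceeds under the conditions, though.

For the related urea carboxylate there is one. Over weeks in aqueous ethanol its CF₃ can turn into a carboxylic acid, which split fluorines may then conceal. With that salt I would look for a planar carboxyl group and get a mass spectrum of the liquor first.

Mine is the sulfonate, however, and the known sulfonates come out of these solvents with CF₃ intact, sometimes disordered. Smeared density will have its ordinary meaning. I'll run the plan as written, with a restrained two-orientation model if the map calls for it.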